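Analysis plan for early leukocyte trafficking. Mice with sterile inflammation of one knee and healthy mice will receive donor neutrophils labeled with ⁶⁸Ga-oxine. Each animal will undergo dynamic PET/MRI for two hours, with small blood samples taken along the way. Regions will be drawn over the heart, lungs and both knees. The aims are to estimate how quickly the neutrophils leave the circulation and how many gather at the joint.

Most people would fit the heart curve directly and run a free-isotope group for comparison. However, gallium released from dying neutrophils also circulates and reaches bone, and that group only shows where it goes.

We will therefore promote its excretion with deferiprone, 26 mg/kg by gavage, 30 minutes before the cells. One dose covers the start of this short session, and any extension will follow three-times-daily dosing. Deferiprone works better for gallium, whereas ⁸⁹Zr calls for deferoxamine.

Primary estimates will come from treated mice. Groups without chelator will estimate removable background, and free ⁶⁸Ga with and without chelator will show what remains. Live cells are expected to keep their label, which we will check over two hours in chelator and buffer against detergent-lysed cells.

Donor-specific qPCR will give blood percent injected dose per gram as 100 × cells per gram ÷ cells injected. The ratio of radioactivity to qPCR curve areas should approach one. Marrow and bone will be counted separately. Because evidence is sparse, a pilot will check whether iron chelation alters the inflammation itself.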